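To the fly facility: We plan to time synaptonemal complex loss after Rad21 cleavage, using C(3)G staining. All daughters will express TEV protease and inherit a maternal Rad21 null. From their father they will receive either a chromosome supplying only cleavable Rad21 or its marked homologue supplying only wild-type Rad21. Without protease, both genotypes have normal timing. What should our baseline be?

Induced siblings are convenient, provided that they escape the treatment. A comparator with its own activity shrinks an effect, as when a high dose of "inactive" control DNA dampens immune responses and makes a receptor blocker look feeble.

With cohesin, that can happen when cleavable and normal subunits are built in together, and cutting the former weakens the structure. Reports are mixed, so anyone using such animals should check them against uninduced ones.

Your wild-type-bearing daughters, however, inherit nothing cleavable. All their Rad21 stays intact, and they match the experimental females for protease exposure. Use those induced sisters, and score about 30 ovarioles per genotype.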